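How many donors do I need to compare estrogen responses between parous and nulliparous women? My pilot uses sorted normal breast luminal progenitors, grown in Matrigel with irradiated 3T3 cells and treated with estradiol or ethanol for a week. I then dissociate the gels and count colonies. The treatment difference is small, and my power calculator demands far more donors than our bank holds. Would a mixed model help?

Normally you would feed the pilot effect into the calculator, but yours is probably compressed. Irradiated fibroblasts lift progenitor frequency even in ethanol wells, and can make a roughly twofold hormone response look negligible. A mixed model cannot recover it.

Repeat the pilot with 50,000 progenitors alone per 50 µL gel, a density at which they can persist unaided. Keep everything phenol red-free. Allow seven days with pituitary extract, then seven without it in ethanol, 10 nM estradiol, 500 nM fulvestrant, or both drugs. Use 3T3 cells only for the colony assay. Calculate each donor's log estradiol-to-vehicle frequency ratio, then base your sample size on its spread and the smallest parity difference that matters.

The evidence is thin and labs disagree, so verify that vehicle stays near input and fulvestrant removes the gain. Also assay PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps on treatment day seven. Although PGR induction is usual, don't drop a donor solely for unchanged PGR and TFF1.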